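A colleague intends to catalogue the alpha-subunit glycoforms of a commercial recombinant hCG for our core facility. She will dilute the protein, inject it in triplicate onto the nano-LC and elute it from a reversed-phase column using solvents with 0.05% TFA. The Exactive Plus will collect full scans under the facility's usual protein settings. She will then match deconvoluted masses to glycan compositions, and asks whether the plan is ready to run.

Most people would run this, meet TFA adducts and turn up in-source collision-induced dissociation. That can leave the adduct-to-parent ratio untouched even at 100 V. The evidence comes from one setup, so she should test it without relying on it. Halving the TFA or mixing it equally with difluoroacetic acid (DFA) won't clear the adducts.

The main amendment is All Ion Fragmentation (AIF) at 10 eV, which reduces that ratio about tenfold for the abundant alpha forms.

Before her triplicates, she should acquire one sample in each mode and with neither, keeping the column and source the same. For intense, middling and faint glycoforms, she should compare parent signal and the ratio, finding adducts at one to three times 113.993 divided by the charge above each parent. Since AIF may or may not preserve proportions, she must also check for a drift towards fewer sialic acids.

I recommend proceeding with whichever mode helps most without that drift. If adducts remain troublesome and poorer subunit separation is acceptable, she should keep AIF and use 0.05% DFA alone.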